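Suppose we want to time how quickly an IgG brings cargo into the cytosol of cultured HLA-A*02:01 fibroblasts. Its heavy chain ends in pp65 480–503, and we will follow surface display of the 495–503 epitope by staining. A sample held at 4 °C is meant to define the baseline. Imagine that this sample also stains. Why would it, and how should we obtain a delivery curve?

Cold suppresses uptake, yet this fusion, which ends at its epitope, loads surface MHC-I from outside. Nobody yet knows whether intact protein or clipped fragments do the loading. It follows that, in warm cells:

Display = outside loading + display after cytosolic delivery.

One reading cannot separate two unknowns, so eliminate the first. A native C-terminal tail does that. Preserving the second term requires at least about seven tail residues, ideally 13–16. Since 503 + 13 = 516, build the pp65 480–516 fusion and run your time course with it.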